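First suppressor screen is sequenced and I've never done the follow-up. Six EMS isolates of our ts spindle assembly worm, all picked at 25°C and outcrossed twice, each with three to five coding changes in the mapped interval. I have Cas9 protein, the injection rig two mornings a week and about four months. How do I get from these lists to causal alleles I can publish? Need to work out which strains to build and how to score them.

Recreate each candidate in the unsuppressed ts parent, then revert the winner in its isolate. Suppression gained in one and lost in the other is convincing proof.

1. In the first two weeks, rank the variants. Genes hit in independent isolates come first, followed by second changes in the ts gene and known spindle or cell cycle factors. Test dominance, and step down from 25°C by half degrees to find where the parent begins to hatch.
2. Through week eight, build the top one or two per isolate. Inject 15 to 20 adults per edit with Cas9 RNP, a dpy-10 co-CRISPR marker and a repair oligo with 35-base arms and a silent diagnostic site. Recover at 15°C and keep two independent, sequenced lines.
3. As lines arrive, shift 10 to 15 single L4s to 25°C and to each step down to that threshold. A real suppressor can look inactive at 25°C if its isolate had help from other variants. Count eggs and hatchlings blind, alongside parent, isolate and wild type. Repeat three times, treating mothers as replicates, and report every temperature. If an edit matches its isolate at 25°C, skip the cooler steps.
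4. Use the remaining time for reversions, controls carrying only the silent changes, and spindle imaging in the best two or three.

Rescue only at milder temperatures indicates a partial suppressor. If an edit fails even there, try the next candidate or narrow the interval with recombinants, but rule it out only if reversion also changes nothing. For likely loss-of-function alleles, feeding RNAi in the parent is a quick first test that needs no rig time. Freeze every line as you confirm it.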